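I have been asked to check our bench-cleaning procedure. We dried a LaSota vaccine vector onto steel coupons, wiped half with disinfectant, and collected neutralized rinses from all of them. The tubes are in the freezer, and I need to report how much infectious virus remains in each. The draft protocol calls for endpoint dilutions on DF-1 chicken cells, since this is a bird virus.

Each positive well arises in two stages: virus infects the cells, and then the cells visibly suffer. DF-1 may never show the second, so I could pass a dirty surface. HEK293 might only round up here and there.

I will use adherent Vero in serum-free VP-SFM and score aggregates and monolayer disruption against mocks containing neutralized disinfectant. My positive control must be this very vector, because visibility varies with construct and medium, and a GFP substitute could falsely reassure me. The cell ranking rests on little evidence, so I will first compare the lines using untreated rinse.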